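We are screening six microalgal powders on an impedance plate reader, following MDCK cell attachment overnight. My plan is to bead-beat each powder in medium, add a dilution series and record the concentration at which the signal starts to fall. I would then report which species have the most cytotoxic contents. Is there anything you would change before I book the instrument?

That ranking could blame species for residues dried onto them. Washable material, possibly growth-medium salts, can shift thresholds by orders of magnitude, unequally between powders, and cannot be filtered out once dissolved.

Before bead-beating, gently suspend every powder at 10% w/v in isotonic medium, pellet at the lowest effective speed and repeat. Restore the volume, disrupt cold and record washed and unwashed dilutions together overnight. Include the saved washes at equivalent doses, and check them for leaked protein and pigment, since depletion also reduces toxicity. Rank using the washed extracts.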